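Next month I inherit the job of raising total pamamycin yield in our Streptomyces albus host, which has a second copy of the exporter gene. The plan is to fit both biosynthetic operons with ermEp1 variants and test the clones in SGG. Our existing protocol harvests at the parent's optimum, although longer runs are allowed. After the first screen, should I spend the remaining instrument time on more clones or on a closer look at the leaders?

More clones won't help much if I end up comparing them on the wrong day. Our harvest time belongs to the native promoters. With ermEp1 variants, pamamycin can show up about half a day later and still be increasing days after the parent tops out. I could build a better strain and then write it off. Only a few selected clones underlie that observation, so I can't just add twelve hours to the protocol and trust it.

For the screen, I'll randomize the two promoters simultaneously and measure product from roughly a hundred clones at 90 h. I should be prepared for mostly empty extracts, although a good clone can come close to doubling the total. Since total yield is my goal, I'll score that directly. Choosing two strong promoters could give me more of the heavy congeners and less overall. The native cluster and each one-promoter replacement go in as controls, because the whole congener shift can require the pair.

The closer look is what determines the harvest. I'll take three leaders and the parent, match their inocula, and grow each in triplicate, making twelve flasks. Sampling every 12 h from zero to 96 h, with an extra draw at 18 h, gives ten time points and 120 extracts. Each time point needs a biomass value and separate congener measurements. I'll write down onset as the window from the last negative to the first positive, since that is all the sampling resolves.

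If there is a lag, I mustn't call it late promoter activation. Nobody knows the cause, and translation, precursor supply or my own selection could be responsible. Should it matter, I'll check RNA from both operons across that window.

The instrument time goes to the leaders. Matching curves will let me keep our protocol. If the curves or rankings move, I'll first try one harvest time per strain, continuing past 96 h wherever the titre is still going up.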